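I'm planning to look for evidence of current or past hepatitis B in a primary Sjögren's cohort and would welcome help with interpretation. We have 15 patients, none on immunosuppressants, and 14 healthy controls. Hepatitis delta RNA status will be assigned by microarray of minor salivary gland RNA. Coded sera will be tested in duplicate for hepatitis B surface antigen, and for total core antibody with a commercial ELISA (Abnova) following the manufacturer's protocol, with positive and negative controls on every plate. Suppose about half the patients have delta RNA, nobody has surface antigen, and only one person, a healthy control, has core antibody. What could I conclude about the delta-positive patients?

Your evidence for past infection rests on core antibody, so it helps to follow it from patient to plate. Hepatitis B core is strongly immunogenic, and the antibody usually persists for decades. Your patients are not immunosuppressed, and Sjögren's tends to raise antibody production. IgG remains in serum after clotting, tolerates ordinary storage and is captured by a total antibody assay.

The ELISA could miss a very low titre at the last step. However, it would have to miss all seven or so delta-positive patients. Even at a pessimistic 80% sensitivity, independent misses would do that roughly once in 100,000 times. A wholesale assay failure is unlikely with working plate controls, and the reactive volunteer offers some further reassurance.

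Surface antigen could stay below detection in occult infection, but most such infections still leave core antibody, so this is a poor explanation for the whole group.

You can conclude that your delta-positive patients have no serological evidence of current or past hepatitis B. That is consistent with delta RNA persisting without its usual helper, although it does not establish how it arrived. Confirm the array signal by RT-PCR and sequencing, and add hepatitis B DNA testing if you want to address rare seronegative infection.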